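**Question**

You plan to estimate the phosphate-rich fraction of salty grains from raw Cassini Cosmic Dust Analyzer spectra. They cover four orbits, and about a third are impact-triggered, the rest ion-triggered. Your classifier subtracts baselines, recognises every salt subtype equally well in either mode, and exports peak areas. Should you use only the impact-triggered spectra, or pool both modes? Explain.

**Model answer**

A fraction measured within a selected class is biased if selection demands a feature that one subtype tends to lack. Standard salt-rich criteria raise this concern. Spectra triggered by Na⁺ omit that line, and phosphate grains then apparently go unrecognised, while chloride and carbonate grains are retained through their clusters. With those criteria, only impact-triggered spectra should be compared, or phosphate's share will probably be nearly threefold low.

That bias depends on unequal recognition, and this classifier recognises the subtypes equally in both modes. Restriction would sacrifice two-thirds of the data with no classification bias to remove. Pool both modes, divide the phosphate count by the full salt-rich count, and give a binomial confidence interval.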